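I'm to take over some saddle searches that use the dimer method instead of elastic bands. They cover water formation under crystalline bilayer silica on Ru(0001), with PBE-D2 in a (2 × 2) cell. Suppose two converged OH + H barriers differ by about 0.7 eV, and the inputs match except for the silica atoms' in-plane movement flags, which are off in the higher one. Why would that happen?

Lateral pinning distorts this transition state and raises its barrier by about that much. Changing the search algorithm doesn't remove the constraint, so I needn't suspect a bug.

The deeper reason is unsettled. The transition state may no longer sit beneath a ring center, or the pinned rings may be unable to flex. Two numbers can't tell me which.

First I need to know whether it matters. I'll confirm that the pinned x and y values come from the optimized unreacted surface and that z is free. Then I'll get hydrogen entry and water escape under both settings and solve the kinetics twice. At low hydrogen pressure, entry affects the front speed, while water formation and escape don't as long as they outrun OH formation.

If the predictions agree, I'll keep one setting and disclose the gap. If they differ, I'll fix only the film's lateral center of mass. A shift that persists points to position, so I'd sample more positions, while one that disappears points to imposed stiffness. Should my conclusion depend on the setting, I'll report both full pathways.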